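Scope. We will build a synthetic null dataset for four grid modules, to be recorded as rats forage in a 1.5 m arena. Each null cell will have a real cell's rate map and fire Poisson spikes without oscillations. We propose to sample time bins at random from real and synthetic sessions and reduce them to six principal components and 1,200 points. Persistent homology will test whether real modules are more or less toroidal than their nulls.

Procedure. Random bins alone would tilt this test toward the null. Relative to the most active vectors, they sharply weaken recorded tori and strengthen plain Poisson ones.

We will therefore pilot one module and its null with the 15,000 most active vectors and a few random draws of 15,000. After identical processing, H1 and H2 must each match an ideal torus for a positive verdict.

A second null will multiply all rates by one shared, rectified cosine sum, scaled to preserve mean rate. It will contain 200 logarithmically spaced frequencies from 1 to 50 Hz, with amplitude 0.25/√f, except for 0.5/√f at 4 Hz and 0.8/√f at 8 Hz. This null responds to selection like recordings and matches them better on the most active vectors.

If ranking and verdict are stable, one rule will suffice, with the pilot noted. Should either change beyond the spread across draws, we will provisionally make the two-rule comparison primary, using about 20 draws and runs, and report all four modules against both nulls under each rule.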